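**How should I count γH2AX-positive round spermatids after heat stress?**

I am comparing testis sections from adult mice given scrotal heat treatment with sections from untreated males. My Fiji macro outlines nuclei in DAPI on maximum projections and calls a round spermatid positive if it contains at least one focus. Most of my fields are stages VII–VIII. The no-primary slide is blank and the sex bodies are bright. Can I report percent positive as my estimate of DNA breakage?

**Best answer**

First find out where those foci sit. The acrosome hugs the nucleus, and anti-γH2AX may cross-react with it, so your macro could count acrosomal spots as breaks. This is unproven: focal signal has been noted at stage VIII, but other labs see none. Your controls cannot decide it, since dropping the primary also drops any cross-reaction, and sex bodies only show that the intended target is recognized.

Restain with peanut agglutinin (about 5 µg/mL) in a well-separated channel, including single-stain controls. Acquire channels sequentially at roughly 0.3 µm spacing. Inspect planes and orthogonal views, because projections pile acrosome onto chromatin.

In untreated testis, ask stage by stage whether γH2AX traces the acrosome. Where it doesn't, keep the full DAPI outline. Where it does, subtract an acrosome mask dilated by your measured blur, count only the remaining foci, and log inseparable cells as unscorable.

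Compare matched stages per mouse, with and without any mask. Back up a surviving heat effect with another γH2AX antibody and TUNEL.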